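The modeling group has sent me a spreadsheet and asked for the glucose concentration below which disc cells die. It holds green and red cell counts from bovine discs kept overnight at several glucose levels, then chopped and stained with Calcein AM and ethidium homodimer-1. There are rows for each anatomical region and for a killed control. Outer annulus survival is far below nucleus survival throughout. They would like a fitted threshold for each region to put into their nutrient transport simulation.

Any threshold I fit assumes that living cells turned green in every region, and I cannot assume that here. Chopped outer annulus can still take up calcein poorly while ethidium marks its dead cells normally. Perfectly healthy tissue then comes out at a few percent instead of about 90%. The simulation would treat a staining failure as extreme sensitivity to starvation.

The killed control does not settle this, because it gives no green in either case. What is missing is freshly dissected tissue from each region. Nor can I rescale the counts, since I do not know how many cells went unseen.

I will hold the fit and request a fresh disc, split by region. Half the pieces will be stained as before. The others will first spend 1 hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. If only digested annulus reads healthy, the glucose series needs repeating with digestion. I will also compare red counts in killed pieces with and without enzyme, in case it removes dead cells. Fitting can begin when all fresh regions exceed roughly 85% and killed tissue is near zero.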